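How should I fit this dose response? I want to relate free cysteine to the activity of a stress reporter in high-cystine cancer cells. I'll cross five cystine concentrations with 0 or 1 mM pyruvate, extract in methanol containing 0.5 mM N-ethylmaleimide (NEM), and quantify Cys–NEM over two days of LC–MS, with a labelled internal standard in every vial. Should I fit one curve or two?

**Best answer:** Drift between days would be the usual concern, but your internal standard takes care of it. Look instead at whether your horizontal axis pools two populations under one name. Such a sum exaggerates the population you care about, especially where the other is large. People measuring bacterial protein injection meet this when they count everything shielded from an external protease. Engulfed bacteria shield protein too, which may explain why some host cells seem to receive more.

Your two populations are free cysteine and cysteine held by pyruvate as the reversible adduct 2MTDC. NEM traps the first and thereby empties the second. The pyruvate points will sit too far to the right, so one relationship could split into two curves. You might then announce that pyruvate changes the reporter's sensitivity to cysteine.

Even mild capping gives free plus bound cysteine, so replace that axis before fitting. Extract with plain 80% methanol and quantify 1DC and 3GC, the irreversible products of cysteine and triose phosphates in living cells, against labelled standards. Confirm that they rise across 50–800 µM cystine, and that neither precursor levels nor export into the medium differ between groups. Harvest everything at one time, since these surrogates accumulate. Then plot the reporter against their fold changes, which aren't concentrations, and test whether one curve suffices.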